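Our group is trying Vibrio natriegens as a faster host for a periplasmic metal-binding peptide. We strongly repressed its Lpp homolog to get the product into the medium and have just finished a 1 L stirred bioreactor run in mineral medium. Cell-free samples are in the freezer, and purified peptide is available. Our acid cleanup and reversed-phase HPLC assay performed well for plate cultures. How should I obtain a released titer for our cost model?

The usual route is to reuse the plate assay and confirm it with a spike, but that tests only freely dissolved peptide. In E. coli reactors with strong Lpp knockdown, acid cleanup can miss nearly everything, probably because outer membrane vesicles enclose the product, even when plate samples assay correctly. Vibrio also sheds such vesicles. Whether they hide your peptide is unknown, so measure it directly.

Take supernatant that has only had its cells pelleted, since filtering or ultracentrifuging may remove vesicles. Heat it with SDS sample buffer to dissolve membranes. Run a few dilutions on a Tricine gel alongside known peptide amounts and a preinduction control, then stain with Coomassie. Using lanes in the linear range, calculate g/L as intact peptide in micrograms per microliter of original supernatant. Multiply by the broth's liquid fraction for your model, noting that purification may recover less.

Keep that figure unless HPLC agrees within replicate error at the beginning, middle and end of the run. Recheck agreement whenever you alter the medium, scale or repression.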